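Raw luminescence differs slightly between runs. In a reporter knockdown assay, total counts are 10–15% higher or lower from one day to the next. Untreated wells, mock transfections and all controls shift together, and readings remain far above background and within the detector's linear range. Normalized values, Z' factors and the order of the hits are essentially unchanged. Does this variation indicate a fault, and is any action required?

No, this does not indicate a fault, and no corrective action is needed. A 10 to 15% shift in raw luminescence between days is normal for a cell-based reporter assay. Your controls move together, the readings are in range, and the normalized values, Z' factors and hit order hold, so normalization is doing its job.

Small differences in cell number, reagent temperature, substrate age and time before reading all scale the whole plate by about the same factor. Keep normalizing to controls on each plate, and combine runs using those values rather than raw counts.

It would only be worth investigating if the pattern changed:

- A steady decline over successive runs would suggest ageing substrate or loss of reporter expression, so try fresh reagent and then an earlier passage.

- A falling Z' or rising replicate scatter would point to dispensing, seeding or transfection.

Logging the raw control means and reagent lot for each run makes either easy to spot. Otherwise, carry on with the assay as it is.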